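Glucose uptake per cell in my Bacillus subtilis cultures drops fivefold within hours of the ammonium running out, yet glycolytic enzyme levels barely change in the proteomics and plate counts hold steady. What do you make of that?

This looks like a normal response to nitrogen starvation. Without growth, demand for ATP and precursors falls, and living cells run the same enzymes more slowly. Glycolytic flux in B. subtilis is often set by metabolite levels and enzyme regulation, so flat proteomics is no contradiction.

Low demand is my first explanation, probably reinforced by the stringent response. The next is a restriction at glucose transport, since phosphotransferase activity depends on phosphorylation state. Early sporulation is less likely with excess glucose, but plate counts would hide it, so look for sporulation proteins in your data and plate a later sample after 20 minutes at 80 °C.

The quickest test is to split a starved culture and give it nothing, 10 to 20 mM ammonium, or ammonium plus chloramphenicol, then follow glucose for an hour. A rapid rise with ammonium suggests spare capacity, and a rise despite chloramphenicol shows that existing enzymes suffice. No rise with the drug is ambiguous, because blocking translation also removes demand.

If that leaves it unresolved, measure ATP and fructose bisphosphate after fast filtration and immediate quenching, as centrifuging distorts both. Maintained pools favor low demand, whereas depleted pools point toward restricted entry.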